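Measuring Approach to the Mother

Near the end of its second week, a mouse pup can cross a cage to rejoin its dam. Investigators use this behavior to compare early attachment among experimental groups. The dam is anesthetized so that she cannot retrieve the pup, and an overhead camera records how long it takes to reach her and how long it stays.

Every recorded approach comes from a pup that was both drawn to its mother and willing to move. Entirely clean bedding seems a sound odor control, but most 13-day-old pups may freeze on it, probably because it is unfamiliar. The mother's scent alone does not reliably prevent this, so fear can be mistaken for weak attachment.

The whole floor should therefore smell of home. For a standard cage, blend 30 cc of the litter's own soiled bedding with 100 cc of clean corncob and distribute it evenly. Collect it from the same location in each home cage, at the same interval after cage changing. Record each pup for five minutes, keeping the dam and waiting littermates warm. Afterward, empty, clean and dry the cage, and renew the mixture.

This recipe has not been shown to be optimal, and other ages or strains may differ. Check that most untreated pups from several litters reach the dam before fixing the procedure. Score immobility separately, treat failures to arrive as censored latencies, and account for litter in the analysis.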